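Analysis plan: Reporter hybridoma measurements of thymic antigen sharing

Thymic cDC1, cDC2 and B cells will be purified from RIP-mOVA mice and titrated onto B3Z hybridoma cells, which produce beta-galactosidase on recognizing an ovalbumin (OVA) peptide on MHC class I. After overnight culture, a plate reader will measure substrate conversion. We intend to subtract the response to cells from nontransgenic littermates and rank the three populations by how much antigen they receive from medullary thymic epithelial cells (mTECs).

We will test every population for Ova RNA before treating its reporter response as received antigen. Although the transgene is expected to be restricted to mature mTECs, standard RT-qPCR gives signal in several medullary antigen-presenting subsets of RIP-mOVA mice. A hybridoma responds to displayed peptide regardless of who made the protein, and subtracting the littermate background does nothing to separate the two origins.

Sampling. Each sort will supply RNA from cDC1, cDC2 and B cells, with mature, MHC-II-high mTECs as the positive reference.

Initial screen. We will run standard Ova RT-qPCR with no-reverse-transcriptase and nontransgenic controls. An epithelial marker will indicate how much signal stray mTECs could account for. The broad pattern cannot be taken for granted with our primers and colony, so this screen will determine the analysis.

Signal in mature mTECs alone. Provided the negative controls are clean, we will analyze the reporter data with no strand testing. Presentation by a transcript-negative population will count as acquisition. Naming mTECs as the supplier will require separate evidence.

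Signal elsewhere, exceeding carryover. We will first attempt separate sense and antisense RT-qPCR, including a reverse transcription reaction without primer. Antisense RNA, which cannot encode OVA, is one candidate explanation, and true expression is another. We will also pair in situ hybridization for sense Ova with lineage markers, because the sparse medullary labeling seen in this line is compatible with mTECs but does not rule out other cells. It remains to be shown that these assays can decide the issue.

Reporting rule. A transcript-positive population will enter the acquisition ranking only after sense expression has been excluded. Failing that, we will describe it as presenting OVA of undetermined origin. If a secreted antigen meets the project's aim, we will then repeat the ranking in RIP-OVAhi, where the same screen detects only mature mTECs.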